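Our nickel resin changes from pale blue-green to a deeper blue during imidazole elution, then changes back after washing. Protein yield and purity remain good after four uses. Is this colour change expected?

Yes, that is normal. Imidazole replaces water around the bound nickel ions, which deepens the blue, and washing it out restores the original colour. With good yield and purity, you can keep using the resin.

After each run, wash with five to ten column volumes each of buffer and water, then store it in 20% ethanol. It only needs stripping and recharging if capacity drops, or if it turns white (nickel loss) or brown (usually from reducing agents such as DTT).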